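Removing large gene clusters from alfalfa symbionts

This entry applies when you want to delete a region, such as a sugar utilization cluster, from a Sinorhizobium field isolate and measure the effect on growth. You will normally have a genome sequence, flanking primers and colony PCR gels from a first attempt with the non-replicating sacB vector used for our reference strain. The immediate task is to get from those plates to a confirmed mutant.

1. Check for integration by junction PCR, and plate the parent on each antibiotic, because native resistance can imitate success. If true integrants come readily, continue with conventional exchange, which is also the choice for scarless edits. If there are none, stop. Suicide donors can fail in particular strains, and further screening or stronger counterselection cannot create the first crossover.

2. Change to a replicating pVS1 donor without T-DNA borders. A template that persists should have many more chances to recombine. Support for this design is slim and comes from Agrobacterium, so check that your isolate maintains the plasmid, shows both colors, grows on the medium below and becomes sucrose sensitive.

3. Set spectinomycin resistance and sfGFP between arms of about 1 kb, enclosing both genes within direct FRT repeats. These markers follow the replacement and can be removed later.

4. Keep sacB, eforRed and a different resistance gene outside the arms. The backbone needs its own label because an unrecombined plasmid also makes cells resistant and green.

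5. Electroporate and select transformants. Begin with 100 µg/mL spectinomycin and three days at 28°C, adjusting for your isolate's sensitivity and growth.

6. Raise about eight separate overnight broths without antibiotics. This lets plasmid-free descendants arise before they meet sucrose.

7. Plate on M9 with spectinomycin, 10% sucrose and any vitamins the isolate requires. The drug demands the cassette while sucrose penalizes the backbone.

8. Purify green, non-red colonies on the same medium, leaving time for pigment to appear. Some cells escape sucrose with the plasmid aboard, and their share rises as recombinants become rarer.

9. Amplify with primers external to both arms, since color cannot establish the cassette's location.

10. Supply Flp on an unstable plasmid. Loss of green and a shortened product indicate excision, which leaves one FRT site. Passage without drugs and replica-plate to verify helper loss.

11. Sequence the genome before measuring growth, because unintended changes could be mistaken for effects of the deletion.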